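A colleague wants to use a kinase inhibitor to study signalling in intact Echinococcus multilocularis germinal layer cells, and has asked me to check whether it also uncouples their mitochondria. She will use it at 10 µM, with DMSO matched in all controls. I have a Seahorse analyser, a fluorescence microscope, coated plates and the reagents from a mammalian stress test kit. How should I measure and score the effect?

Solvent effects come to mind first, but matched DMSO accounts for those. Less obviously, borrowing the kit's analysis would mean letting its inhibitors decide what counts as mitochondrial. When an inhibitor misses in unfamiliar cells, everything it should have stopped gets classed as irrelevant. I could then dismiss a real rise as non-mitochondrial, and my colleague would attribute the effects of energy loss to her kinase.

Rotenone plus antimycin A can leave these intact cells consuming oxygen as before, although uncouplers still act on them. There is no explanation yet, and little replication, so I'll run the pair against vehicle and verify the stocks on mammalian cells. If the parasite trace stays flat, I won't inject them again or subtract anything as non-mitochondrial.

I'll give oligomycin at 1.5 µM, then her compound at doses spanning 10 µM, with titrated FCCP and DMSO in other wells. The score will be the increase divided by that well's pre-injection rate. I'll also treat cells for an hour and add 0.1 µM TMRE for 30 minutes. If oxygen use rises and this membrane potential signal falls, I'll report likely uncoupling.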